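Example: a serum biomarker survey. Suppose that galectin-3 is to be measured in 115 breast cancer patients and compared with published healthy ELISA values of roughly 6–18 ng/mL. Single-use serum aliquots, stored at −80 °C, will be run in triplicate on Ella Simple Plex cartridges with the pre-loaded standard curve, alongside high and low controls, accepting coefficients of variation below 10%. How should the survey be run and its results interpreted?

The obvious reading is that patients above 18 ng/mL have raised galectin-3 and those within 6–18 ng/mL are normal, with tight triplicates and passing controls lending confidence.

However, that range comes from a different assay. Would Ella give the same number for the same serum? Immunoassays differ in antibodies, calibrators and matrix effects, and can disagree by tens of percent or more. As an illustration, reading 30% low would turn an ELISA value of 22 ng/mL into about 15, hiding an elevation, while reading high would create false ones. Any such bias affects the patients but not the published range, so it cannot cancel. Triplicates measure precision, and the controls check Ella against its own targets, so neither would reveal it.

Run healthy sera, matched for age, sex and handling, on Ella alongside the patients. If the published range must be used, measure roughly 40 sera spanning the range by both methods, and assess constant and proportional bias.

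Comparisons among patients on Ella hold, but calling their levels raised or normal requires one of those additions.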